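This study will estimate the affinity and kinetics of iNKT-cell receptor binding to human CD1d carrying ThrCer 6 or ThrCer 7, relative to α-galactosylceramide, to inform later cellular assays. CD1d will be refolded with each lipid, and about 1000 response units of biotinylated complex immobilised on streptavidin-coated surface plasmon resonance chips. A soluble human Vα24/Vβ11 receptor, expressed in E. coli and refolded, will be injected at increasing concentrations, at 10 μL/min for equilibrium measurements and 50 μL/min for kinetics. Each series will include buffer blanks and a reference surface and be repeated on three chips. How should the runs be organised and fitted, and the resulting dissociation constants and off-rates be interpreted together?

Surface plasmon resonance follows bound mass in real time, so plateau responses give affinity and the decay after injection gives complex lifetime. Run all three lipid complexes at matched density on each chip, using a twofold receptor series spanning roughly 0.1 to 10 times Kd, and repeat one concentration to check surface stability. Subtract reference and buffer traces. Fit the 10 μL/min plateaus to a one-site isotherm and the 50 μL/min curves globally to a 1:1 model. The ratio koff/kon should agree with the equilibrium Kd within about twofold.

One receptor could misrepresent a polyclonal population if clones read the lipids differently. However, iNKT receptors contact the headgroup through their invariant α chain, while β-chain variation mainly shifts overall affinity, so this receptor is a sound basis for ranking.

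Report Kd, koff and half-life (0.693/koff) across the three chips, relative to α-galactosylceramide. A lower Kd with proportionally slower dissociation means a longer-lived complex, whereas a changed Kd with unchanged koff points to association. Carry that ranking into the cellular assays.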